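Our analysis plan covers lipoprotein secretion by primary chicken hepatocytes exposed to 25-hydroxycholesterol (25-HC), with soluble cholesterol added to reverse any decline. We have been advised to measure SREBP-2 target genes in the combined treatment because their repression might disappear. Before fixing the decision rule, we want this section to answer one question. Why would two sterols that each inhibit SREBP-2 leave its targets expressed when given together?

The reason is unsettled. Cholesterol may interfere with how 25-HC acts on SREBP-2, or the supplement or its carrier may prevent 25-HC from entering cells. The effect itself is established in human CD4+ T cells activated through CD3 and CD46, where adding soluble cholesterol with 25-HC restores both the target transcripts and IL-10. For chicken hepatocytes, we will presume neither continued repression nor recovery.

Every cell isolation will supply four arms: vehicle, 25-HC, cholesterol and both sterols. Alongside secretion, we will quantify LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR, referenced to 18S and expressed relative to the matched vehicle. The main comparison is both sterols against 25-HC alone, which reveals lost repression whatever its cause. Secretion alone would look the same whether the block had been bypassed or removed.

Restored secretion will be classed as likely bypass only when the transcripts remain low. Where they rebound, we will report reversal of 25-HC action, and test cholesterol-free carrier and cholesterol rescue of statin-treated hepatocytes before attributing the decline to a cholesterol shortage.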